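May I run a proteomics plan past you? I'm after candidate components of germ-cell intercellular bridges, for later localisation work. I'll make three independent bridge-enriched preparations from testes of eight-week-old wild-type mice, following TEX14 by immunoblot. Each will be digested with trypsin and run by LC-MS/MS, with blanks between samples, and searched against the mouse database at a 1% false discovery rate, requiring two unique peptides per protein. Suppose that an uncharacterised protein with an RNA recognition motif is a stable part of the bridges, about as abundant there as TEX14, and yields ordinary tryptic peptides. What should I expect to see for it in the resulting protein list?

You should expect to see it confidently identified, most likely in all three preparations, with at least two unique peptides and probably several more. It may be listed under only a gene symbol or a predicted-protein name.

I get there by using TEX14 as the yardstick. You're selecting fractions for TEX14, and a stable component of the same structure will travel with it. At similar abundance, and with ordinary tryptic peptides, it should be comfortably detectable in any run that samples TEX14 well. TEX14 is a large protein, so a smaller one could give fewer peptides and lower spectral counts at the same molar amount. Being uncharacterised is no obstacle, since the search only needs its sequence in the database.

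I do pause over the preparation being enriched rather than pure. Testis is full of RNA-binding proteins, so could this protein's peptides come from material that tags along? Some could, if it also lives elsewhere in the cell. But you've stipulated that it is in the bridges, so any such contribution would add to a signal that is already there. For contamination to remove it from the list, the background would have to be heavy enough to swamp proteins at the level of TEX14 itself, which is unlikely after a successful enrichment. So that doesn't alter my expectation.

It will sit among plenty of other entries, probably including known bridge proteins such as MKLP1 and CEP55, along with abundant cytoskeletal and ribosomal proteins. The list won't tell you which are resident in bridges, but you are only asking it for candidates, and your localisation work will settle that. A reproducible, uncharacterised hit like this would be a good one to take forward for co-staining with TEX14.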